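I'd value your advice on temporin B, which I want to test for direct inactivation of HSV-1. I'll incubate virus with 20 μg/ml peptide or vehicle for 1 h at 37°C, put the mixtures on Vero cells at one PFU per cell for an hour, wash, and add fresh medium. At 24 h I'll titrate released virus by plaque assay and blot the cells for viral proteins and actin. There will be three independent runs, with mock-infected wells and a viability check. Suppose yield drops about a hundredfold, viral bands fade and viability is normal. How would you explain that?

I start with what differs between the treated and vehicle wells. The virus has met peptide for an hour, but so have the cells, because the mixture goes on without a removal step. Vehicle doesn't cancel that exposure, and normal viability excludes killing without excluding a block to entry.

Could that account for a hundredfold drop? At one PFU per cell, an effect on cells would have to prevent roughly 99% of productive infection, or suppress replication long after washing. Strongly cationic peptides can block attachment by occupying heparan sulfate, but temporin B has only 13 residues and a charge of about +2, making it a poor candidate for such complete masking. It is hydrophobic and inserts into membranes, and 20 μg/ml is roughly 14 μM. An envelope cannot repair itself as a cell membrane can, so damage to virions alongside healthy cells makes sense. I think a cellular contribution is possible, but unlikely to dominate.

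I also wonder about peptide reaching the plaque assay. Washing, fresh medium and serial dilution should leave very little, and the faded viral bands independently show that infection was already reduced in the original cells.

My explanation is that temporin B most likely inactivated the virions directly by damaging their envelopes, so fewer cells became infected and less viral protein and progeny were made. To establish that site of action, I would dilute the preincubated mixture at least a hundredfold and titrate it immediately, alongside virus given the same final peptide concentration only at plating. A loss of titre that requires preincubation would confirm it.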